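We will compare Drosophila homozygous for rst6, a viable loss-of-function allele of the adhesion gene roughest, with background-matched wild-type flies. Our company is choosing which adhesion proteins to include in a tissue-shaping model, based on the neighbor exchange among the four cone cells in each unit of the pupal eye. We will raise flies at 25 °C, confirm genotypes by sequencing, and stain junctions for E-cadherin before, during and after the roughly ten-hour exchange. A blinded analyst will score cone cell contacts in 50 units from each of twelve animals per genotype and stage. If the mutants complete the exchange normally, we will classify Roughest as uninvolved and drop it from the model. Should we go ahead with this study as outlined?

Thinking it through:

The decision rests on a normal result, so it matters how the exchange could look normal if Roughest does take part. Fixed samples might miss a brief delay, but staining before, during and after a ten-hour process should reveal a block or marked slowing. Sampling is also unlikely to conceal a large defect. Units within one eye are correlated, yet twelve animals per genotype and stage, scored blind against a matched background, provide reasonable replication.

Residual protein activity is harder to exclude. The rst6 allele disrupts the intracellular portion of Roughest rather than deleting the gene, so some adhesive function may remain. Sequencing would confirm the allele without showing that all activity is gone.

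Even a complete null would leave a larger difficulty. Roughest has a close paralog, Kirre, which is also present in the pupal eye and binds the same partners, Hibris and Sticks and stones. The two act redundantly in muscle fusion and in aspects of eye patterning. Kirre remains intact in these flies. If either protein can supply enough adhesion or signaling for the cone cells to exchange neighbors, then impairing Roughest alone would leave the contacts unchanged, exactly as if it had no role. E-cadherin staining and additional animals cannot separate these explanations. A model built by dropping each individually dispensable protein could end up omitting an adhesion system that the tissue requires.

There is also the matter of where the protein is lost. In these flies every cell carries the same defect, whereas adhesion acts between cells that have several possible partners. If a junction's fate depends on being stickier than its rivals, impairing them all might leave the winner unchanged, even without any backup protein. Impairing just one pair of cone cells, or the pigment cells wrapped around them, could then stall the exchange. The design never creates such a mismatch, and neither would an eye-wide double knockdown.

That argument only makes the problem possible. It took experiments to find, on evidence that is still limited, that patchy loss of Roughest can disrupt an exchange that survives uniform loss, and the explanation by adhesion balance remains an inference.

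The decision rule is therefore unsafe, with high confidence. Keep Roughest in the model and extend the study with small, marked rst6 clones, comparing each arrangement of mutant cone and primary pigment cells with nearby wild-type units. Should those also prove normal, exclude leftover Roughest function and Kirre compensation before removing it.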